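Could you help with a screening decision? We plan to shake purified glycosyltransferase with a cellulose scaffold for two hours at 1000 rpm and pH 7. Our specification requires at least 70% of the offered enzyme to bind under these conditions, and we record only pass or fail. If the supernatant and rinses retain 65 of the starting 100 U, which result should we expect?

Expect the calculation to count every missing unit as bound, which inflates the answer if anything else removes activity. It resembles measuring a small tumor in a mouse's cheek with calipers, where surrounding muscle gets counted as tumor. With your materials, agitation with the scaffold can inactivate dissolved enzyme, even if a scaffold-free control is stable, and roughly double the apparent yield. Anyone needing the true yield or effectiveness would need a protein balance.

To mislead you, however, that inflation would have to lift a failing scaffold over the pass mark. Your apparent yield would be 35%, already far short of 70%, and any correction for inactivation would lower it further. Use the ordinary activity calculation, (100 − 65)/100, and record a fail. This decision needs no additional assay.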